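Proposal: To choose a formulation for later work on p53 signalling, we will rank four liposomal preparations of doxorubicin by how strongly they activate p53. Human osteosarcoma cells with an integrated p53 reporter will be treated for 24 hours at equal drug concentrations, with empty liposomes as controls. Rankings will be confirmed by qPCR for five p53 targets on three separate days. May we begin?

Review: The proposal treats six signals as separate witnesses, although they have a common origin. Whatever biases that origin is handed down to all of them. Something similar happens in mutant libraries, where every selected clone can share a neutral change merely because it was widespread beforehand, possibly after an amplification bottleneck.

Your signals all originate in chromatin, which doxorubicin disrupts in addition to damaging DNA. Intercalators of this sort can activate an integrated reporter in the absence of p53, and at least one induces endogenous targets that way, probably by displacing promoter nucleosomes. Your winner might be the best histone evictor, and empty liposomes would not reveal that. The effect has not held up uniformly across laboratories, so measure it before you rank.

As written, even perfect agreement between reporter and qPCR would not demonstrate p53 activation. Please test every preparation in matched wild-type and p53-knockout cells. Add etoposide, which damages DNA without removing histones and should give a reporter response only in the wild type. Compare treated-minus-vehicle signal per cell as well as fold induction, since knockout can cut basal activity several hundredfold. Since all four may still induce the knockout's reporter, rank them by how far the absolute increase in wild-type cells exceeds that in the knockout.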